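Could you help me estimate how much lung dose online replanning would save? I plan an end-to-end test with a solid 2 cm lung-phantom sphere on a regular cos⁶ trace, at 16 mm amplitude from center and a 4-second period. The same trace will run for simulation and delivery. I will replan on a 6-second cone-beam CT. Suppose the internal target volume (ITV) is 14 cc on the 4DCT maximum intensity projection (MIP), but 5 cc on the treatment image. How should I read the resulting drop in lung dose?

Do not count it as a benefit. Your trace is unchanged, so the sphere still sweeps about 14 cc, while 5 cc is barely more than the sphere itself. A plan built on that contour would spare lung by leaving part of the target's path uncovered.

Fast scans of large, exhale-weighted motion can lose most of the envelope in this way, probably because the brief inhale positions appear in too few projections. This is known for a sphere like yours on Ethos HyperSight, and any scan lasting about one breath carries the risk.

1. Repeat the cone-beam CT with an acquisition of about 60 seconds.
2. Contour at −600 HU, then edit at level −375 HU and width 625 HU.
3. Register on the phantom body and compare with the MIP. Check the length against the expected 52 mm, which is 32 mm of travel plus the diameter.
4. Recalculate both plans, scoring coverage on the 4DCT ITV.

Never shrink the ITV on the fast scan alone. Report only the lung sparing that remains with the full volume covered.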